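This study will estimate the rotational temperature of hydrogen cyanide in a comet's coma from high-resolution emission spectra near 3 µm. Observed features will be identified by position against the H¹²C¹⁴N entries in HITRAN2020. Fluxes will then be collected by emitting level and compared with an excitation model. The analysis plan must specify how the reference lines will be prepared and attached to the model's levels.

Branch labels will be repaired before any flux is assigned to a level. In HITRAN2020, approximately two-fifths of fully assigned H¹²C¹⁴N lines carry an incorrect branch and therefore an incorrect upper J. Their positions, intensities and lower states are intact, so a feature could match well in wavenumber and still be credited to the wrong emitting level.

We will identify each line's source from its references, expecting the 2014 ExoMol list for nearly all, and set aside incomplete assignments. After harmonising temperature and abundance conventions, we will match to that source by lower-state assignment, wavenumber to 0.005 cm⁻¹ and intensity to a factor of two. Branch, upper J and upper parity will play no part in matching. Where upper J conflicts, the branch will be changed to follow the source. Lines without a counterpart will be flagged.

No line will be rejected or moved because its position disagrees with its original label. Fluxes will be grouped and linked to the model through the corrected labels, with no wavenumber window on that link.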